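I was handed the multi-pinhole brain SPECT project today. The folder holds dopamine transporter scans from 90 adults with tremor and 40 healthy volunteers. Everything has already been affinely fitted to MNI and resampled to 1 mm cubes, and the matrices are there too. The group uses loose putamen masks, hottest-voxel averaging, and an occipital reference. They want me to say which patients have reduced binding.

The obvious move is to take the hottest 10,000 voxels, or 10 mL, from everybody. But would that be the same share of each putamen? It would not. The fit equalizes heads, while striata scale only as about head volume^0.4. My smallest-headed subjects will have the biggest registered striata, so I would skim their peaks and overestimate binding. Sharper collimation does not undo that stretching.

I therefore need **N = round(10,000 × DET^0.6)** per side, with DET the absolute determinant of the native-to-template 3 × 3 block. I'll make sure it is in physical millimeters, that small heads get high values, and that the masks easily accommodate every N. Then I'll divide each hottest-N mean by occipital uptake, subtract one, and judge the lower side against limits recalculated from our volunteers.

Forty volunteers seem too few to trust a fitted adjustment slope, which scaling spares me. I can't assume this is validated for pinholes or an occipital reference, though. I'll check that the volunteers' ratios tighten and track DET less strongly afterward.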